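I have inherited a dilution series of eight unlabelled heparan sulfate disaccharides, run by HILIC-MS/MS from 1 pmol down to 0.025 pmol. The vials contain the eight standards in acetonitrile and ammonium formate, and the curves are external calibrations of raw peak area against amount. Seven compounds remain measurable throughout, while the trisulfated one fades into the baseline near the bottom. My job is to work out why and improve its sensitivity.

These are external calibrations, and no internal standard went into the vials. Had there been a constant spike of an analogue such as ΔUA,2S-GlcNCOEt,6S, I would first have injected it alone, since its background can set the floor for the closely related ΔUA,2S-GlcNAc,6S. Here every disaccharide is diluted together and there is no spike to contribute anything. The ordinary explanation, weak response or loss of a highly sulfated compound, is the right place to start.

I will acquire full scans of the trisulfated standard and look at its retention time for sulfate loss, about 80 Da in neutral mass. If that is substantial, I will soften the source conditions. I will also see how much signal is spread across sodium adducts and charge states, reduce sodium contamination where needed, and choose the best precursor. Comparing fresh dilutions with ones left standing in different vial types should tell me whether adsorption matters.

After that I will rerun the curve with the usual solvent blanks and confirm the lowest usable level with replicate injections.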